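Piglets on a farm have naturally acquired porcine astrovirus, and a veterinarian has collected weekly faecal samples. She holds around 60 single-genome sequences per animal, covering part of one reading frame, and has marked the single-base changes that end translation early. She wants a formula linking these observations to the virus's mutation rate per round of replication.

Each particular substitution arises with probability μ/3, assuming equal rates. Across T stop-creating opportunities in all sequences, we expect N = Tμ/3 events, so μ = 3N/T.

Carriers can outnumber events, however, because stop-bearing genomes sometimes propagate. Two genomes independently acquire a given stop with probability (μ/3)², which remains negligible over all sites and pairs here. Matches therefore imply inheritance, and N counts each stop once per piglet and founder lineage, pooling all weeks.

Host editing breaks the equal-rate assumption. Screen beforehand for APOBEC3-type G-to-A excess, estimate those sites separately, and merge their repeats only when shared ancestry is evident.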